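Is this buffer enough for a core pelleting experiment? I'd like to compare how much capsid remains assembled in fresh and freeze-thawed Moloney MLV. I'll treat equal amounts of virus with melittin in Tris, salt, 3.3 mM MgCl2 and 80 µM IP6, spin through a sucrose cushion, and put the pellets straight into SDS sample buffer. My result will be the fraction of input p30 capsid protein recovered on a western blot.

Your readout is pelleted capsid protein, with no DNA synthesis step, so that buffer is fine.

It would need more thought if you wanted these cores to reverse transcribe their genome. At 3.3 mM MgCl2, permeabilized Moloney MLV makes DNA inefficiently with just IP6 and dNTPs, and needs millimolar ribonucleotides too, most simply 6.7 mM ATP or CTP. That requirement concerns DNA yield. For recovering cores, 80 µM IP6 already provides stabilization, and ribonucleotides would only add another stabilizer to your comparison.

Save an input sample from each tube before spinning. Keep the melittin concentration, incubation time, temperature and spin identical for fresh and thawed virus. Include a fully disrupted sample to show how much unassembled capsid carries through the cushion, and load amounts that keep the p30 bands within the blot's linear range.

Then divide pellet signal by input signal, correcting for the fraction of each that you loaded, and compare across independent preparations. Go ahead with the buffer as you have it.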